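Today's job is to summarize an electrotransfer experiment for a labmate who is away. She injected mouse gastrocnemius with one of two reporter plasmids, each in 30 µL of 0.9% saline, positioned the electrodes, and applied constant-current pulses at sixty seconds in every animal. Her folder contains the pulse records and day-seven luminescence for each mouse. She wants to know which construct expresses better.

Does that sixty-second gap need attention? It would with a nonionic carrier such as sucrose, which briefly lowers muscle conductance and so boosts the field at a set current. A minute removes around 40% of that drop, which is why such injections need immediate pulses. Her DNA was in saline, however, so there was no conductance drop to lose. Both groups also had the same carrier and timing. I will compare luminescence in the ordinary way, treating each mouse as one replicate, and report the ratio between constructs with its confidence interval.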